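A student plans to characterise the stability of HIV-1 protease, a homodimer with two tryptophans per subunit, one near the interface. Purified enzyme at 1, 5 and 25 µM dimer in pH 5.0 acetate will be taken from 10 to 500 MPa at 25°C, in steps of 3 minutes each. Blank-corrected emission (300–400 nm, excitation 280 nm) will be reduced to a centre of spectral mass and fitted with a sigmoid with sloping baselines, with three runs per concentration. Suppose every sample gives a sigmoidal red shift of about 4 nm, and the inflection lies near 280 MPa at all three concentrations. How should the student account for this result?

The telling detail is that the inflection stays at 280 MPa over a 25-fold concentration range. A dimer–monomer equilibrium must shift to higher pressure as concentration rises, by about RT ln(25)/|ΔV|. For illustrative volume changes of −30 to −100 ml/mol, that is roughly 270 to 80 MPa, which could hardly be missed.

A direct effect of pressure on tryptophan would also be independent of concentration, so it deserves a moment's thought. Compressing the solvent does shift emission, but gradually and by a small amount, roughly a nanometre or so over this range. The sloping baselines absorb such drift, and it offers no mechanism for a cooperative 4 nm step. The transition therefore reflects a change in the protein, with tryptophans entering a more polar, hydrated environment.

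Because its position is independent of concentration, the step being observed behaves as a unimolecular process. Having one tryptophan near the interface does not make the signal specific for dissociation, since either tryptophan can respond to loosening of the fold. The spectra alone do not establish whether the subunits are still paired when this happens.

The student should report a pressure-induced conformational change, most likely partial unfolding, with an apparent midpoint near 280 MPa. It should not be interpreted as the dimer–monomer equilibrium or used to calculate a dimer dissociation constant.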